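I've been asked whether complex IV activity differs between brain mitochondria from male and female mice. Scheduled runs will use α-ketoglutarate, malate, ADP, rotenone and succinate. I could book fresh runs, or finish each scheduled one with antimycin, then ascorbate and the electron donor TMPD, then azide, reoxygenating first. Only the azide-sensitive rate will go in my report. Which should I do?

Going last means working amid everything the earlier reactions have made, and retained products can drag a rate down. Indeed, an α-ketoglutarate start suppresses succinate respiration in brain mitochondria even after rotenone, probably through oxaloacetate. If I were comparing complex II-linked capacity, I'd need glutamate instead.

But that inhibition can only mislead me if my electrons pass through complex II. Antimycin will block the route at complex III, and TMPD will feed cytochrome c directly, downstream of the block. The succinate plateau may well be low without affecting my answer.

I'll add my measurement to the scheduled runs and leave their substrates alone. I'll record the ascorbate and TMPD rate, subtract what remains after azide, and compare the sexes per milligram of protein.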